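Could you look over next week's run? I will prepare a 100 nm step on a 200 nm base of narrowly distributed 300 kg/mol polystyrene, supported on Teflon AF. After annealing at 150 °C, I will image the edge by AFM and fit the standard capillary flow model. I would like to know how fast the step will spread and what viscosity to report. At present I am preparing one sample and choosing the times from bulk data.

Add an identical film on bare silicon, annealed alongside. Your polystyrene will slip on Teflon AF, with a slip length b near 350 nm, and theory predicts that ignoring this understates viscosity about fivefold. Try one fifth of your planned times.

One profile cannot reliably separate slip from viscosity, so first fit the silicon heights to ∂h/∂t = −(v/3) ∂/∂x[(h³ + 3bh²) ∂³h/∂x³] with b = 0. Keep that v (surface tension over viscosity) and the thicknesses fixed, and fit only b on Teflon AF. Report the silicon viscosity together with b.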